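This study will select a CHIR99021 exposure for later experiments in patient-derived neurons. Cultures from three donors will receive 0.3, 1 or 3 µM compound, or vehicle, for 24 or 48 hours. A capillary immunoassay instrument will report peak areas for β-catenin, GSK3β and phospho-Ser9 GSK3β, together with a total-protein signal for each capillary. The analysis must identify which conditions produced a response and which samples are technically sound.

Total GSK3β will be analyzed as an outcome. It will not serve as a loading reference, and no sample will be excluded because it falls below vehicle. CHIR99021 can reduce the abundance of the enzyme it inhibits, both in neurons and in SH-SY5Y cells exposed to 10 µM for 24 hours. An equality requirement could therefore remove effective conditions, whichever instrument measures the protein.

1. Technical quality will be assessed from the total-protein signal. A general loss of signal across targets will prompt checks of loading, capillary performance and sample degradation.

2. For each target, the normalized value N will be its peak area divided by the total-protein signal. Fold change will be N(treated)/N(vehicle), matched for donor, differentiation and harvest time.

3. Limits will be fixed beforehand using several independent pilot cultures at each dose and duration, with AXIN2 induction confirming pathway activation. Because no standard β-catenin threshold exists, ours will be placed outside the variation between vehicle replicates. The rule must accept confirmed pilots and reject comparisons containing only vehicle.

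4. A condition will be classed as responding when β-catenin exceeds that threshold and loading is within limits.

5. Phospho-Ser9 will be descriptive, since inhibition by this compound does not depend on it. Every plot of phospho/total will be accompanied by plots of the numerator and denominator. Otherwise, a loss of total protein across doses could be mistaken for a dose-dependent gain in phosphorylated protein.

6. A reproducible decline in total GSK3β will be reported as supporting evidence, but it will not be required. Its typical magnitude and mechanism are unsettled, so each dose and duration will be evaluated separately. A decline at 48 hours will not be taken to imply one at 24 hours.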